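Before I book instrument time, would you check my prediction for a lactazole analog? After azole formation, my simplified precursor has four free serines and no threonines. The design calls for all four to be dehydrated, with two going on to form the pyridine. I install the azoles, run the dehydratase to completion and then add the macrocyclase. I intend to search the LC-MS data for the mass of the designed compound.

Your prediction is sound. Withholding the macrocyclase causes trouble when a residue is meant to escape dehydration. Wild-type lactazole precursor has such a fifth serine, so your schedule would leave its product 18 Da light. Your analog has no spare site, and complete dehydration is exactly what you designed.

Confirm that the azole intermediate loses 72.04 Da. Subtract the leader amide and a further 18.011 Da from the dehydrated precursor, then search for that macrocycle as planned, with the routine check of one water either side and confirmation by MS/MS.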